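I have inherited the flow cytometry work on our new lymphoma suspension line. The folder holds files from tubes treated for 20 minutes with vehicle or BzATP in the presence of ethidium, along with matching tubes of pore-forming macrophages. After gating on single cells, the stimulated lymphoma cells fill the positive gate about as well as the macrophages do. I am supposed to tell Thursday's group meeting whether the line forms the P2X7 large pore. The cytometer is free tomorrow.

A cell can reach the ethidium-positive gate without opening a large pore, because ethidium is small enough to enter through more restricted routes. Matching the macrophages therefore settles little, and my single time point could hide a late start. Tomorrow I will run both cell types with ethidium and, in separate tubes, the larger TO-PRO-3, each with vehicle, BzATP, and BzATP plus a selective antagonist. I will acquire continuously for at least 20 minutes at 37°C to compare onsets. Antagonist-sensitive entry of both dyes would support the pore. If only the macrophages admit TO-PRO-3, I will report ethidium permeability with no large pore detected under these conditions.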